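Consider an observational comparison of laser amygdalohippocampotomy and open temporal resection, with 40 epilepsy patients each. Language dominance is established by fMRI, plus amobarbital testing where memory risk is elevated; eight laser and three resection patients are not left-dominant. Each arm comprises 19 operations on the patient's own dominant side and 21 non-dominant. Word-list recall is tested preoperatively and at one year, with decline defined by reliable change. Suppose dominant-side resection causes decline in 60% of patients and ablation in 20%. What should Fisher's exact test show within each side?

On the dominant side, Fisher's exact test should show significantly more decline after resection, though only narrowly. The nearest whole numbers are 11 of 19 resection patients and 4 of 19 laser patients, giving a two-sided p of about 0.045. No rates are specified for the non-dominant side, so its p value cannot be calculated, but a non-significant difference is the reasonable expectation.

Word-list recall depends mainly on the language-dominant temporal lobe. Open resection removes anterior temporal cortex and connections as well as medial structures, whereas ablation spares more of that network. On the non-dominant side, verbal decline should be less common after either operation, leaving little difference to detect with 21 patients per arm.

The excess of atypical language dominance in the laser arm, eight patients against three, might seem to favour ablation if those patients are less vulnerable. That would matter most if operations were grouped as left or right, because a left-sided operation in a right-dominant patient would be counted as high risk when it was not. Here they are grouped by each patient's own dominance, and both arms contain 19 dominant-side operations. Bilateral language might still confer some protection, but an excess of five patients spread over both strata would plausibly account for only one or two fewer declines, against a gap of seven. It is not a credible explanation for a threefold difference.

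With groups this small, the exact p value moves readily: 12 against 4 gives about 0.02, while 11 against 5 gives about 0.10. The result is therefore best reported with its counts and effect size. Decline after dominant-side surgery is roughly 40 percentage points less frequent with ablation, with a wide confidence interval around that estimate.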